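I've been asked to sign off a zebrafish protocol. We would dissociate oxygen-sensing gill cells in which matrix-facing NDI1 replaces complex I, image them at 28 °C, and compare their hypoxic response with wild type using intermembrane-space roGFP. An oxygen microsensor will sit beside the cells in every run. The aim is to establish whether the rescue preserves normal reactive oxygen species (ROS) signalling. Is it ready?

Most people would ask whether the bath really becomes hypoxic, but the microsensor will tell us that. What bothers me is that we would judge a borrowed part entirely from the spot where the native system announces itself. A borrowed enzyme has its own ways of spilling intermediates when its output is blocked. If the spill can travel, the customary readout may look right while the chemistry upstream is quite different.

Where would NDI1 spill? Into the matrix, which we aren't watching. I know that in mouse glomus cells it converts a hypoxic drop in matrix ROS into a rise, while the intermembrane signal rises as usual. Accumulated reduced ubiquinone probably stalls it, and the resulting peroxide probably seeps outward. I can't assume fish cells do likewise. But if they do, this protocol would have us announce normal signalling with one compartment running backwards.

So it isn't ready until we measure on NDI1's own side of the membrane. I'll add matrix roGFP in separate batches of wild-type, deficient and rescued cells. The reference fish must lack NDI1, since intact complex I doesn't prevent the reversal in mice. I'll record straight through hypoxia and recovery, take the change in background-subtracted F400/F484 before reoxygenation, and finish with 0.1 mM hydrogen peroxide. If only the NDI1 cells show reversible matrix oxidation, I'll describe the result as rescue with altered ROS compartmentalisation.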